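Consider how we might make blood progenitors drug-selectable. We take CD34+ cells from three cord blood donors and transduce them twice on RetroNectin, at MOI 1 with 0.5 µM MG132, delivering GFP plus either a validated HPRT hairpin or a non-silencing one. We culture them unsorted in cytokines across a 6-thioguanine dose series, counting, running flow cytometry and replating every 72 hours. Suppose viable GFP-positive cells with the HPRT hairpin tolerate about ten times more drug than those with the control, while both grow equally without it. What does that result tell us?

Picture a progenitor going through this. It meets MG132 and vector during transduction, recovers proteasome function after washing, and gradually loses HPRT as the hairpin acts and existing enzyme is diluted. When 6-thioguanine enters, the cell converts less of it to nucleotide, so less reaches its DNA to provoke lethal mismatch repair signalling.

Could it instead have stopped responding to DNA damage? The control cell experienced the same inhibitor, vector and replating, so those cannot readily explain a tenfold gap. The hairpin itself would need to suppress mismatch repair substantially through an off-target match. That is possible, but much less likely than validated knockdown of the very enzyme that activates the drug. Nor is the cell likely to be escaping by resting, since both populations grow equally without drug.

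The cell does keep dividing and differentiating in cytokines, so it may have lost CD34 by the final count. That limits claims about stem cells but leaves the matched comparison intact.

Your result shows that HPRT knockdown gives these progenitor-derived cells roughly tenfold 6-thioguanine resistance, with no evident growth cost in culture. Doses between the two kill curves should enrich GFP-positive cells. Whether engrafting stem cells can be selected is a separate question for transplantation.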